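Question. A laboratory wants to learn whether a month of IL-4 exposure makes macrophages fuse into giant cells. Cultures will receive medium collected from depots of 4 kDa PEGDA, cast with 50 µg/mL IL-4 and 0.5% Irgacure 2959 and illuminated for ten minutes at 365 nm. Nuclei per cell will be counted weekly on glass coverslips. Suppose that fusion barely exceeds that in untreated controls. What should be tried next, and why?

Model answer. The intended stimulus is a low-abundance ingredient that undergoes a chemical reaction step before it ever meets a cell. Where processing removes a limited absolute quantity, a small starting dose may be almost entirely lost, and the amount added says little about the amount delivered.

These depots yield under 2% of their IL-4 in detectable form, probably because curing radicals injure the protein or fix it in place. Weak fusion could thus be taken for unresponsive cells when they have received little sustained stimulation.

The next attempt should keep IL-4 away from the cure. The laboratory should polymerise 10% PEGDA with 5% 3-sulfopropyl acrylate, whose fixed negative charges prolong release of this positive protein for weeks. The blank gels are washed in PBS for five days, sterilised, rinsed three times and incubated for 24 hours at 37 °C in five cast volumes of IL-4 at about 2 µg/mL. Each batch of collected medium should be assayed to confirm an adequate dose. Late batches should also be compared on cells with blank-gel medium and with fresh IL-4 at the same concentration before any fusion count is interpreted.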